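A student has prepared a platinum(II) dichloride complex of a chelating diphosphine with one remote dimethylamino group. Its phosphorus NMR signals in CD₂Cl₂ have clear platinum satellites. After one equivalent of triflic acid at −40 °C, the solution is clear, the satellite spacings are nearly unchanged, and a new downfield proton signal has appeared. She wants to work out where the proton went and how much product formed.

Begin with the lone pairs available. Those on phosphorus are occupied in bonds to the metal, leaving nitrogen as the accessible base. Phosphorus can compete only if it is first released.

That release happens with phosphine–silver chlorides, because silver exchanges ligands readily and insoluble AgCl pulls the equilibrium along. There, cold HCl is used so that added chloride can keep the metal bound. Here the metal is platinum, held in a robust chelate, and no comparable route is open. The satellites arise from coupling to ¹⁹⁵Pt through the bond, so their persistence confirms coordination. Triflic acid is therefore suitable, and the ordinary reading applies.

A proton on nitrogen withdraws electron density from the attached methyl groups, so their signal should move downfield. The new proton should integrate as one against their six and give a ¹H–¹⁵N HSQC cross peak. If the two forms have separate methyl signals in a fully relaxed spectrum, each area is proportional to concentration. The fraction protonated is then I(product) / [I(product) + I(starting complex)], where I is the methyl integral.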